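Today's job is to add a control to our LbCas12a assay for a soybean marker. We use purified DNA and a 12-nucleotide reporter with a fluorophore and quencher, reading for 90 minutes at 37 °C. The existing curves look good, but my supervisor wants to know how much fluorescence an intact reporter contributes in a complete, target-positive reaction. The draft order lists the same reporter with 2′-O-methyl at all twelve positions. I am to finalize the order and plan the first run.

This control is useful only if it survives beside activated enzyme, and I can't expect that of 2′-O-methyl. LbCas12a trans-cleaves reporters made entirely with that modification, and phosphorothioate ones too. Their fluorescence rises less than plain DNA's, but I would still be counting real activity as background, or hunting for contamination that isn't there.

Of the three chemistries, locked nucleic acid (LNA) is the one that protects completely, provided it occupies every position. Leaving some DNA to save money would merely delay cutting or move it to favored sites. I'll order twelve LNAs with our usual labels and test the result as follows.

1. I'll activate strongly, with 50 nM LbCas12a, 50 nM guide and 20 nM target at 37 °C.
2. I'll put the LNA and plain DNA reporters in separate wells at 200 nM, each with and without target. Reading for 150 minutes will comfortably outlast our assay.
3. I'll calculate the cleaved fraction as (F − F0)/(Fmax − F0). F is the reading with target, F0 is that reporter without target, and Fmax is an equimolar, completely digested DNA reporter with the same labels. The control must stay within noise of zero while DNA climbs strongly.
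4. I'll repeat with 500 nM reporter, take aliquots from time zero through overnight, and stop each at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, I need a lasting full-length band with no shorter products.

The evidence covers only a few short strands, and other labs report mixed results, so our own check decides. If we also buy the 2′-O-methyl version, I'll measure its leak alongside, because there is no general rate to look up. Switching to crude seed extract, another Cas enzyme, or a longer or folded reporter would mean testing again.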